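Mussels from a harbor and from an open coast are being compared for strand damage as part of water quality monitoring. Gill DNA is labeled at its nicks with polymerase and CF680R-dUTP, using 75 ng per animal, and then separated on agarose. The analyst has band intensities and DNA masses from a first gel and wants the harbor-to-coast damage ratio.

Run fresh labeling reactions through P30 gel-filtration spin columns before electrophoresis. The reason follows from what glows. At equal DNA mass, incorporation contributes H for harbor animals and C for coastal ones. Impurities from the CF680R-dUTP stock migrate to the same place and add B, even with free nucleotide far away. The measured ratio is therefore (H + B)/(C + B), which lies closer to one than H/C. The column retains the impurities while passing DNA, driving B toward zero. Confirm that a purified no-polymerase control is nearly blank, subtract it, and normalize to recovered DNA.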